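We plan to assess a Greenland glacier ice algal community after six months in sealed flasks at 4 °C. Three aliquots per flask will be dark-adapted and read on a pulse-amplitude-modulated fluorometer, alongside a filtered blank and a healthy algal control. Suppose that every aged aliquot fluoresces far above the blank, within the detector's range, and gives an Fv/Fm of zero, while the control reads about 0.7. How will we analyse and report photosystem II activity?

We will calculate Fv/Fm = (Fm − F0)/Fm for each aliquot after subtracting the blank, where F0 is the dark baseline and Fm is the peak during the saturating pulse. Aliquots will be averaged within flasks, with the flask as the unit of replication.

Interpretation needs extra care when aged material keeps a sizeable ratio. After five months at 4 °C, these communities can read about 0.5 without measurable electron transport, so a claim of activity would require a rapid light curve. Our supposed ratio is zero, however. The pulse produces no rise, which leaves no variable fluorescence to be mistaken for activity. The strong raw signal excludes a shortage of fluorescing material, and the control shows that the instrument can register a rise.

The ordinary interpretation therefore applies, whatever caused the loss, and no light curve is needed to support it. Our conclusion will concern photosystem II alone, since viability is a separate question. We will tabulate F0, Fm and their ratio, and report no detectable photosystem II activity in the aged flasks.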